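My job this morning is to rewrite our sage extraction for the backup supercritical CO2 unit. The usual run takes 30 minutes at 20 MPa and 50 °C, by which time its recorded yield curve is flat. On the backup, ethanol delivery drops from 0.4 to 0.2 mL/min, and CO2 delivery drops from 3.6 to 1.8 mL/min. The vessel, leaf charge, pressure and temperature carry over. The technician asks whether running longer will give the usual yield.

I will match the solvent delivered per gram: 30 minutes × 4.0 / 2.0 gives 60 minutes. Extra time can fail when a lower ethanol fraction, or a change in temperature or pressure, weakens the fluid and lowers the plateau. That varies between materials and would require a separate curve. Here both pumps slow in proportion, so the leaves still meet 10% ethanol under identical conditions. The existing plateau applies, and slower flow allows at least as much contact. I will specify an hour and confirm it with the routine assay.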